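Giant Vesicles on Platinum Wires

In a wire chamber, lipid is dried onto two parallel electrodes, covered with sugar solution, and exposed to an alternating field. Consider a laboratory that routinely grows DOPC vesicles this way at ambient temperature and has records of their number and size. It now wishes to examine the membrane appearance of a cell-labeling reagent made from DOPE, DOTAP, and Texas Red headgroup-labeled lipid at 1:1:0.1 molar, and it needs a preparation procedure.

The most consequential choice is the swelling temperature, which for this reagent should be near 3 °C. The familiar advice to work above the chain-melting transition assumes that a fluid lipid forms separate sheets. Equimolar DOPE/DOTAP does so from 4 to 60 °C, but an aromatic label at about 5 mol% acts as a third structural ingredient. The mixture is then lamellar in the cold, can form junctions between sheets by 20 °C, and is rich in junctions and inverted micellar structures at 37 °C. These probably hold the film together. Because they belong to the lipid mixture, a different electrode or stronger field should not be expected to remove them.

1. Deposit a thin film from a roughly 1 mg/mL chloroform solution on clean wires, and vacuum-dry it for 15 minutes.
2. Assemble the chamber, cool it, and add chilled 150 mM sucrose.
3. Confirm that the liquid is at **3 ± 1 °C**, and maintain that temperature under the field for three hours.
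4. In further cold preparations, advance the amplitude beyond the DOPC setting, judging both number and diameter. Voltages from flat slides do not carry over directly to wires.
5. Cover the viewing glass with 1 mg/mL avidin for 10 minutes to reduce sticking, then rinse.
6. Harvest gently into iso-osmotic glucose and leave for 30 minutes at 20 °C.
7. Count the vesicles on the bottom at room temperature. Fluid patches of about double brightness and an absence of flickering are acceptable. If none have settled, recheck the swelling temperature first.

These conditions are empirical values for ITO slides, so verify them on wires by running cold and ambient preparations with everything else fixed. Do likewise when changing the label, since chain labels disturb the bilayers less than headgroup labels or carbocyanines. Lightly labeled DOPE/DOTAP may need no cooling, and high-melting lipids must still be warmed.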